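A quick look at a PET scan can suggest that injected cells have settled in the skeleton when few ever arrived. The cells are tracked by a radioactive metal loaded inside them. Those that die release it, and it circulates and lodges in bone, where the scanner records it just as readily.

The difficulty is general. Whenever a label outlasts its carrier, some of the image describes the behaviour of the label alone.

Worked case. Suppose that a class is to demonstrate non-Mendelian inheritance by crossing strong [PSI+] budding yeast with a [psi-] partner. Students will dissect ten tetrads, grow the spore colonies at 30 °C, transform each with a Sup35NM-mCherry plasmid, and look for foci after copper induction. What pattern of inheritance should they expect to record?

Genetics predicts that nearly every tetrad will yield four [PSI+] spores, but the observation again depends on a durable label. The fusion protein corresponds to the injected cell, and its probable cleavage to that cell's death. Released metal collects in bone, whereas fluorescent fragments would stay dissolved in the cytoplasm. The class should thus expect many carriers to look diffuse, and may wrongly decide that meiosis eliminates the prion.

An even Sup35NM-mCherry signal cannot identify a spore colony as [psi-], because established [PSI+] strains usually give one too. In PET a drug can clear the escaped metal, but here the remedy is to replace the tag. Supply Sup35NM-GFP, or Sup35NM-TagRFP-T for microscopes with only red filters. Induce the [PSI+] parent and a [psi-][pin-] strain beside the progeny in 50 µM copper sulfate, for the shortest time that gives clear foci in that parent. If the parent stays diffuse with the same construct, no colony can be scored as negative.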